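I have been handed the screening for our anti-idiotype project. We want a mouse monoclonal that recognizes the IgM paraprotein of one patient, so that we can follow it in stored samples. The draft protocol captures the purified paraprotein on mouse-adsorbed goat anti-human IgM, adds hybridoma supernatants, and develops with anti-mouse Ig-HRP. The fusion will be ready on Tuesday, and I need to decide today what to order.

That coat worries me. Adsorption mostly removes reactivity to mouse IgG, so it could still catch mouse IgM, and any IgM secretor would then pass for a binder. I need parallel plates developed with protein G-HRP, which ignores IgM. That means ordering F(ab')2 capture antibody too, since protein G would stick to whole goat IgG. I will prioritize wells that score with both detectors and only with paraprotein present. This effect is thinly documented, so I will first try unrelated mouse IgM on our coat without paraprotein.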